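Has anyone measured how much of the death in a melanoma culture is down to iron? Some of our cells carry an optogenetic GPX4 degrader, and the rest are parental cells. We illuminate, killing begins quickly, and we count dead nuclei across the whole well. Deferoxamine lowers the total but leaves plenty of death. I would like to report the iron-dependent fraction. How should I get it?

Totals like yours combine directly triggered deaths with deaths that spread to parental cells. Deferoxamine penetrates poorly and can block just the spread, even when given hours ahead, so the remaining deaths may still need iron.

Repeat with 100 µM 2,2′-bipyridyl, which crosses membranes, applied before light and maintained. Locate degrader cells in advance and score each population against vehicle, including a dark toxicity control. Rescue of degrader cells supports their iron dependence.

The evidence is sparse and inconsistent across labs, so retain a deferoxamine arm to check your line.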